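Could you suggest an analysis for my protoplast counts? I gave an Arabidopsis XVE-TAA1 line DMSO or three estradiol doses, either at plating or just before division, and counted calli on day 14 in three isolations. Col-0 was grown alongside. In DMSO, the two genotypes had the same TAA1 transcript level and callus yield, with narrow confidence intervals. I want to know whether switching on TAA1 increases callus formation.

Your DMSO wells are a sound baseline, so compare induced cultures with vehicle as usual.

That comparison misleads when a construct makes enough of a dose-sensitive product without inducer to change the phenotype. The control then carries part of the effect, and you need identically treated wild type as the reference at every dose. Your uninduced line matches Col-0 in both transcript and callus yield, so there is no hidden gain to recover.

First, calculate efficiency for each well as calli divided by protoplasts plated, averaging any subsamples within the well. Next, fit a model with dose, induction time and their interaction, using isolation as a block. Compare each dose with the DMSO added on the same day, and adjust the six comparisons with Holm's procedure. Report the differences with confidence intervals.

Keep the two induction times separate in your figure, because cells about to divide may respond differently from freshly plated ones. Show every dose too, since the highest need not be the best.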